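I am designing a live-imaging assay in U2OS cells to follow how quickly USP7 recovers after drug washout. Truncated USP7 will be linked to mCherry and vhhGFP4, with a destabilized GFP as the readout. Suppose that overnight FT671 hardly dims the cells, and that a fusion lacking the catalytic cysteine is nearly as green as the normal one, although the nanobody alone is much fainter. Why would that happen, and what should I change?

That pattern would mean the fusion can preserve your reporter without normal catalytic activity. The same behavior is established for this tether with USP7 and Ub-R-EGFP in 293T cells, where it depends on tight binding. The faint nanobody control is no reassurance, since it lacks the body of the enzyme.

How tight binding produces the effect is unsettled. The fusion might cover the reporter or its ubiquitin chains. Under drug, a little remaining catalysis might also suffice when enzyme and substrate are held together. A looser tether can help either way.

Introduce R35Q into the nanobody of your active, dead and enzyme-free constructs. It restores the drug response in 293T cells and can sacrifice about half the stabilization, but needs confirming with your cells and reporter. E103Q is a slightly costlier alternative. Do not use both, because together they remove the benefit of recruitment.

Compare equally red cells after at least 16 hours with vehicle or 10 μM FT671. Begin washouts only when the dead fusion is dim and the drug clearly suppresses the active one.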